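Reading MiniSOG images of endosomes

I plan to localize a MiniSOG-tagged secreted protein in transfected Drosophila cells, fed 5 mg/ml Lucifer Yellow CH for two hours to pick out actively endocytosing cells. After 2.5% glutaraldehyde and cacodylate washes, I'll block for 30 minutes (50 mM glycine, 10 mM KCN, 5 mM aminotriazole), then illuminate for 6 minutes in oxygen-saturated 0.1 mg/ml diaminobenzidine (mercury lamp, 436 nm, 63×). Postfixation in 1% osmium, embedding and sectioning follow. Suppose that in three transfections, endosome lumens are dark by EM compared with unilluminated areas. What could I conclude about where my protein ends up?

Lucifer Yellow is itself a photosensitizer that can photooxidize diaminobenzidine into an osmiophilic deposit. It absorbs maximally near 430 nm, so your 436 nm light excites it along with MiniSOG, and the CH form is aldehyde-fixable, so it will remain in the endosomes that took it up.

Is there enough to matter? At 5 mg/ml, the feed is roughly 10 mM, and two hours of uptake loads the very lumens you are scoring. Even after substantial dilution or loss, it would probably far outnumber a tagged protein present at perhaps micromolar levels. Glycine, cyanide and aminotriazole suppress background from aldehydes and heme enzymes, but won't stop the dye's photochemistry. Unilluminated areas don't separate the two sources, because both need light, and three transfections would simply reproduce the same ambiguity.

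You therefore couldn't conclude that your protein reaches endosomes. Dark lumens are expected from Lucifer Yellow alone, whether or not the protein is also there.

Repeat the experiment without Lucifer Yellow, finding transfected cells by MiniSOG fluorescence, and illuminate and process cells lacking MiniSOG identically. Include untransfected cells fed Lucifer Yellow to see how much deposit the dye produces. If you need an uptake marker, use BSA-gold, whose particles are distinguishable from the diaminobenzidine product by EM. Luminal staining that depends on MiniSOG in dye-free cells would then support an endosomal location.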